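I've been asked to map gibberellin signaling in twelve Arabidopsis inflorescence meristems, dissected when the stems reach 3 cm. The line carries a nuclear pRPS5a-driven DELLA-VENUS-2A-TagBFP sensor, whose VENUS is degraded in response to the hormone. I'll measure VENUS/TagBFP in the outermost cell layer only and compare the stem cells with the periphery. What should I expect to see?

The obvious worry is that blue light is lost faster in deep tissue, but I'm staying in the surface layer.

What gives me pause is that I'm comparing a quotient between different kinds of cell. Division corrects properly only if, apart from the effect I want, top and bottom keep in proportion. Otherwise the correction makes a pattern of its own. Urine chemists meet this when they divide by overall urine concentration: a background signal that doesn't dilute seems to rise whenever someone drinks.

My divisor is TagBFP, and the 2A peptide promises equal production, which is less than equal fluorescence. I couldn't deduce the direction of any error, but for this design it's known. VENUS/TagBFP drops at the meristem center even without a degron, for reasons nobody has established. So I expect a central dip, and I'd overestimate stem-cell signaling by crediting it all to gibberellin.

I'll grow a degron-free line with the same promoter, fluorophores, linker and nuclear localization, and image it with identical settings. For each plant I'll calculate center over periphery, then divide the sensor mean by the control mean and bootstrap plants from both lines. I'll claim higher central signaling only if that quotient is convincingly below one.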